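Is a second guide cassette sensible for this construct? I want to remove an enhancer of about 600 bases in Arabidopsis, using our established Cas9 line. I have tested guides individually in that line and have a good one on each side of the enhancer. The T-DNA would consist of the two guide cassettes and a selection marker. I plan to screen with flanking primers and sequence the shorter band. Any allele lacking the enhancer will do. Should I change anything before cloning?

Your T-DNA carries no repair donor, so the allele you want will form by end joining between two cuts. Two guides are the normal design for that, and you should go ahead.

Cassette number becomes a worry in homology-directed knock-ins where one guide already works well. There, further cassettes may add no cutting and can lower precise insertions severalfold, while junction PCR continues to look healthy. Reports differ between labs, so anyone doing that experiment should check against a single-cassette control, counting full-length precise alleles. You have no template to copy, and each of your guides has its own job in defining one end of the deletion.

Build the construct as planned. Put your primers far enough outside the cuts to tolerate some extra loss of sequence, include a wild-type control, and sequence the short product to confirm that the enhancer is gone. A deletion band from a first-generation leaf may come from only some cells, so confirm inheritance in the progeny before you study the phenotype.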